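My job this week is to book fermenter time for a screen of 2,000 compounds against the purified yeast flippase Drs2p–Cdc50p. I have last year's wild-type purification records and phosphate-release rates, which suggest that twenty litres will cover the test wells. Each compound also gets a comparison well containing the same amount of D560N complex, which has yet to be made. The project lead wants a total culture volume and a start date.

Ordinarily I would double the wild-type volume, but that assumes equal yields. Mutating the phosphorylated aspartate sharply reduces expression of both Drs2p and Cdc50p, so the comparison wells would run out of protein. I will propose E342Q, the inactive dephosphorylation mutant, which purifies at wild-type levels. That makes forty litres a reasonable provisional total. No fold value is established for the D560N shortfall. Before promising a date, I will measure the mutant-to-wild-type ratio of yields per litre in a pilot, then divide twenty litres by it to size the control batch.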